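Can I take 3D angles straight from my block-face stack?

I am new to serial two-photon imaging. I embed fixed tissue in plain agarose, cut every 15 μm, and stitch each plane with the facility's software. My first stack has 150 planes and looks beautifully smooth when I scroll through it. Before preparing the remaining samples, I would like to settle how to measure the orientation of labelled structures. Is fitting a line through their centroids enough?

No, because that line includes any sideways drift of the planes. Neighbours can match closely while the ends of the stack sit up to a few hundred microns apart, mostly along one axis. At your spacing, just 2 μm per cut fakes nearly 8° of tilt. Registering on tissue will remove real slant along with the error.

Put fluorescent agarose beads, about 90 μm in diameter, around your remaining samples, aiming for a few hundred per plane. Being spherical, they cannot really lean. Fit their centres, match them between consecutive planes by nearest neighbour, and keep those present in two or more physical sections.

For each match between planes i and j, calculate r = (x_i − x_j) − (d_i − d_j). Find all offsets d by minimising Σr²/(σ_i² + σ_j²), where σ is centre uncertainty, with one plane pinned at zero. Repeat for y, subtract the offsets, and then fit your lines.

The drift size is known from only one setup, so plot yours against depth. Without an independent reference, use your first stack for within-plane measurements.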